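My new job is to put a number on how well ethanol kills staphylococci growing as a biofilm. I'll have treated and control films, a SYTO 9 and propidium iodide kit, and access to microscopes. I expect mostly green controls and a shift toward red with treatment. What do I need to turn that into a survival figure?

Green doesn't guarantee life here. Ethanol can leave many biofilm staphylococci looking like empty green hoops, probably damaged, and by widefield I could mistake them for live cells. Labs don't all find the same thing, so I need to see mine properly. I'll resolve the interiors of control, treated and ethanol-killed cells, count hoops apart, and plate sister films. Lots of hoops in healthy controls would send me back to titrate SYTO 9. If they go up while colonies go down, they join my damaged total. My survival figure will come from the plates.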